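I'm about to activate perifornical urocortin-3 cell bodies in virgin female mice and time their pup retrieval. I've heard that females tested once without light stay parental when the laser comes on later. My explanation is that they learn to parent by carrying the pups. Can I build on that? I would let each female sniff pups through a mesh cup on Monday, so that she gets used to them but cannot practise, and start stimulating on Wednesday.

Drop the mesh cup. One unstimulated pup test does protect retrieval latency against this stimulation. Learning is the likely reason, but that explanation is unproven and doesn't establish that carrying is required, so sniffing may act like a baseline too.

Spend Monday on room and tether habituation without pups, and stimulate from the very first pup contact on Wednesday. A workable sequence is laser ON, OFF, ON, at least 24 hours apart, with fluorophore controls treated identically. Test the group-by-session interaction, and look for slower retrieval mainly in the second ON session.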